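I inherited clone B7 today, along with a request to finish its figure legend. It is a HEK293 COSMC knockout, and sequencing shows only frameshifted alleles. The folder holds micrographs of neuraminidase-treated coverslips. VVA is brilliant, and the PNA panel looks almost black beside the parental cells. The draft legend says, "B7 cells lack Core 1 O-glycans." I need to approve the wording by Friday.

Those frameshifts tell me about COSMC, but the legend makes a claim about sugars. The supposed pseudogene COSMC2 seems able to keep a little C1GALT1 working, so that dark panel could conceal real Core 1. Only lectin evidence supports this, so I should look for myself.

I'll reimage B7 beside C1GALT1-knockout HEK293 cells, both desialylated, at one longer exposure. Widespread staining above that control is probably Core 1, and its disappearance after deleting COSMC2 would point to compensation. For Friday, I'll write "Core 1 is strongly reduced."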